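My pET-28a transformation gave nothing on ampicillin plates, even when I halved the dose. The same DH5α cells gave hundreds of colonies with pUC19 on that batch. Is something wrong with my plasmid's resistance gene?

Your plasmid is probably fine: pET-28a confers kanamycin resistance, so ampicillin kills the transformants even at half strength. pUC19 is ampicillin resistant, and its colonies show that your cells are competent.

1. Repeat the transformation with 1 to 10 ng of plasmid.
2. Recover in SOC for an hour at 37°C with shaking. This matters more with kanamycin, which blocks translation before unrecovered cells can make the resistance enzyme.
3. Spread 100 µl on LB with 50 µg/ml kanamycin, then spin down the rest and plate it separately. Include a no-DNA control.

If that also gives nothing, check the DNA's concentration and identity with a diagnostic digest, and try a known kanamycin-resistant plasmid alongside. Expect lower miniprep yields than with pUC19, since pET-28a has a much lower copy number.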